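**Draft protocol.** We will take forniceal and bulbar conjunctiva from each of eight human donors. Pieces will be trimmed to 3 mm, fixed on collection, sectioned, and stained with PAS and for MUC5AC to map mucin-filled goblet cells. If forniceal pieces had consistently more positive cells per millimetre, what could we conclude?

**Comments.** Donor variation is the obvious concern, but each donor supplies both sites.

This is a head count at one moment, and such counts can conceal changes in turnover. Abdominal macrophage numbers can look normal in mice whose macrophages move poorly, possibly because arrivals and departures fall together. Likewise, cultured conjunctiva can stain and secrete, perhaps from reserves, after losing detectable MUC5AC mRNA and most full-size protein. It needs transcript, protein, storage and secretion tracked against fresh cells.

That gap opens over days in culture. Your tissue is fixed fresh, where staining is the standard way to count filled goblet cells. You could conclude that they are denser in the fornix.

1. Fix and stain both sites together, as drafted.
2. Count positive cells per millimetre of epithelium on coded slides.
3. Compare sites within donors, and report goblet cell density.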